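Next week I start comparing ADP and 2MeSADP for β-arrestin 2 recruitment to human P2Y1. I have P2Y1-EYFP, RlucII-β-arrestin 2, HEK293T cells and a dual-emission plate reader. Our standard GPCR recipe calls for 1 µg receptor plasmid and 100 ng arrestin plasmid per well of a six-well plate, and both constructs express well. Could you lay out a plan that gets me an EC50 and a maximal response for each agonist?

Find the right receptor dose before running any curves. P2Y1 is constitutively active, and your standard recipe may load it with arrestin before ligand arrives. Both agonists could then appear to do nothing.

1. **Dilute the receptor widely.** Combine 100 ng arrestin plasmid with 1, 3, 10, 30, 100, 300 or 1,000 ng receptor plasmid, bringing each mix to 1,100 ng with empty vector. Add a mix without receptor as the donor-only control. Keep the lowest doses, since a narrow series can sit wholly on the plateau. These are screening amounts rather than proven optima.

2. **Challenge in both directions.** Split each transfection into replicate assay wells for vehicle, 10 µM ADP, 10 µM 2MeSADP and 10 µM MRS2500. This inverse agonist is roughly a hundred times more potent than MRS2179. Read after 15 minutes, keeping substrate timing uniform.

3. **Do the calculations.** BRET is acceptor emission divided by donor emission. Net basal BRET is the vehicle ratio minus the donor-only ratio. ΔBRET is the ligand ratio minus the vehicle ratio.

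4. **Check the series.** Donor luminescence should be constant, and basal BRET should drop as receptor is reduced. Plot the baseline against the acceptor-to-donor expression ratio. Specific association saturates, whereas free EYFP gives a shallow straight line.

5. **Test for released nucleotide.** Repeat the baseline with 0.2 U/mL apyrase. Expect P2Y1 recruitment to persist, so the enzyme cannot substitute for lower expression. It also cannot completely rule out local release.

6. **Choose the dose.** High basal BRET, a small agonist effect and a marked MRS2500 drop together mean too much receptor. Select the dose with the largest positive ΔBRET that holds up across independent transfections, most likely toward the low end.

7. **Run the curves.** Test both agonists at that dose and fit ΔBRET against log concentration for EC50 and maximum. Save high expression for inverse agonist curves, and titrate again if you change tags or cells.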